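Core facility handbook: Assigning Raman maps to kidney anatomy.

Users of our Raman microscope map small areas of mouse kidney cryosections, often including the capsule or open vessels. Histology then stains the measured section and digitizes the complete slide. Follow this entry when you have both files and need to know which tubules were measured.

1. Give background label 0 in both files, because emptiness is their one known correspondence. Use unnormalized Raman tissue-band intensity, and near-white stain pixels after subtracting the substrate color in optical density.

2. Resample to one pixel size and cluster each foreground by k-means to obtain comparable labels. Try eight Raman and ten stain groups.

3. Calculate mutual information (MI) at each position, retaining label 0. Alone, MI can favor half-empty windows, since tubules over bare substrate count as agreement despite the separate label.

4. Rank positions by restricted mutual information, which makes those overlaps costly and leaves tissue matches unconstrained:

   RMI = MI + m·log(1−α) + b·log(1 + αm/b).

   The fraction with exactly one zero label is m, and the fraction with two is b. Set α = 0.25, use a single logarithm base, and omit the final term whenever b = 0.

5. Verify the top position through overlapping glomeruli, low m, and stability across α and group counts. These settings come from infrared work, so also try a Raman map whose location you know.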